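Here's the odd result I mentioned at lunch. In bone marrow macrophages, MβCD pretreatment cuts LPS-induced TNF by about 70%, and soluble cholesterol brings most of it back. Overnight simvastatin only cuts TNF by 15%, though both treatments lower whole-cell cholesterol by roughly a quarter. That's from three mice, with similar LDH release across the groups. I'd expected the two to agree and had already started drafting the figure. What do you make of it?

The two treatments probably deplete different pools. MβCD rapidly strips plasma membrane cholesterol, where CD14 and TLR4 begin signalling, whereas overnight simvastatin gives cells time to preserve that pool using internal stores and serum lipoproteins. Equal whole-cell losses therefore needn't give equal TNF responses.

I'd check these in order:

- Compare accessible surface cholesterol using ALOD4 or D4 staining at the time you would add LPS. A larger fall with MβCD would support this explanation. Repeating the statin in lipoprotein-deficient serum should then narrow the gap.
- Simvastatin also reduces prenylation, which can enhance macrophage inflammatory responses and mask an inhibition. Add about 10 µM geranylgeranyl pyrophosphate alongside it. If TNF falls further, you have opposing effects.
- MβCD can also extract phosphatidylcholine and sphingolipids, and added cholesterol might rescue by compensating for them. This varies between systems, so measure both per mg protein in each group by TLC or mass spectrometry.
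- MβCD may shed CD14, although your rescue makes this less likely. Surface CD14 and TLR4 staining will check it.

If those don't separate them, look at IκBα loss and p38 phosphorylation 15 to 30 minutes after LPS to see whether the difference arises in early signalling or later in TNF production.

Keep the figure, showing both treatments, the rescue and each mouse as paired points, and add a cholesterol-only control. You can say that MβCD suppresses TNF and cholesterol loading largely reverses it, but with three mice, the statin's 15% may be indistinguishable from no effect.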